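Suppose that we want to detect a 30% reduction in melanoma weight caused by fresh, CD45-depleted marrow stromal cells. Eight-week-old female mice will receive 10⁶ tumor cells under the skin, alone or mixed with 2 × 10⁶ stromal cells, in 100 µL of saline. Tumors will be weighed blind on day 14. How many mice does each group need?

A sample size calculation takes the effect as given, and here that effect rests on one generous dose of a living preparation. Such preparations need not do more as more is given. If the chosen dose lies beyond the active range, replication only measures the absence of an effect more precisely.

Our dose is two stromal cells per tumor cell. Even a large experiment could find equal weights, and we would dismiss cells that work in smaller numbers.

For unknown reasons, suppression by fresh marrow stroma can be clear at one cell per ten tumor cells, slight at equal numbers, and absent at two per tumor cell. Laboratories report mixed results, so check the dose before calculating. Hold the melanoma cells at 10⁶ and compare 0, 10⁵, 10⁶ and 2 × 10⁶ stromal cells, with about twelve mice per group. Declare 10⁵ against no stroma as the primary comparison. Then use the spread of the day 14 weights to size an independent experiment, powered for a 30% reduction, at whichever dose performs best.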